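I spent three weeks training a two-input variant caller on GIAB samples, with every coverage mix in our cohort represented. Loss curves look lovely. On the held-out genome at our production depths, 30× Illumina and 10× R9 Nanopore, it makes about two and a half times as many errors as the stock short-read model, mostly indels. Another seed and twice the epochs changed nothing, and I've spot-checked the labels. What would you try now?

My best bet is that the 10× R9 input itself is hurting you. It adds little to 30× Illumina for indels, while its systematic homopolymer errors blur clean evidence, and training on that coverage mix does not guarantee that the network learns to ignore them.

Not every caller suffers this way, so check by training the same architecture on Illumina alone, with the same examples and labels. Meanwhile, mask the Nanopore input on your existing model for a quick, rougher test, and stratify the errors by homopolymer length, separating false positives, misses and wrong genotypes.

If the Illumina-only version matches stock, the Nanopore input is responsible, and I would use stock at these depths. Joint calling is likelier to pay with Illumina below roughly 15×, or for SNPs and duplicated regions with Nanopore near 30×. If you want to keep trying, propose indel candidates from Illumina wherever it maps well, randomly drop the Nanopore branch during training, and oversample repeats where the platforms disagree. Check that the basecaller versions match between training and testing too.

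If the Illumina-only version is still poor, look at your pipeline. Measure candidate recall against the truth set, since variants never proposed are invisible to the loss. Then check that indels are left-aligned consistently across both inputs and the labels, which spot checks can miss. If those pass, the stock model may simply have better training data, so fine-tune from its weights if you can.

Use a few chromosomes for these experiments and select checkpoints by validation indel F1, keeping a fresh test set aside. If a few days of this doesn't beat stock, use stock for small variants and keep R9 for structural variants, phasing and, if it validates at 10×, poorly mappable regions.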